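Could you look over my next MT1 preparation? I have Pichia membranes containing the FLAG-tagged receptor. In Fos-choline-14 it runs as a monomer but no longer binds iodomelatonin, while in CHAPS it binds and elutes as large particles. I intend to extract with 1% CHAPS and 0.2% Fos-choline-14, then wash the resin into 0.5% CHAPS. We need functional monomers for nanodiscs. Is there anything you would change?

I would cut the CHAPS to 0.1% and leave Fos-choline-14 in every purification buffer. Your fivefold CHAPS excess is likely to give oligomers, and your wash removes the detergent that disperses them. A little CHAPS is enough to preserve binding. It need not reach its critical micelle concentration, around 0.5%, because Fos-choline-14 already forms micelles.

Solubilize in 0.25% Fos-choline-14 with 0.1% CHAPS (w/v), using 2 mg/mL membrane protein and 1 mM PMSF. After five minutes at room temperature, clear at 100,000 × g for 45 minutes. Carry out anti-FLAG capture and gel filtration with both detergents at 0.1%. All these buffers should contain 50 mM HEPES (pH 7.4), 500 mM NaCl, 1 µM D600 and one part cholesteryl hemisuccinate per ten parts detergent by weight.

Before assembling discs, assay the monomer pool for binding and confirm its particle size by negative staining. Few mixtures have been explored, so titrate CHAPS if necessary, with Fos-choline-14 fixed and never the minority detergent.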